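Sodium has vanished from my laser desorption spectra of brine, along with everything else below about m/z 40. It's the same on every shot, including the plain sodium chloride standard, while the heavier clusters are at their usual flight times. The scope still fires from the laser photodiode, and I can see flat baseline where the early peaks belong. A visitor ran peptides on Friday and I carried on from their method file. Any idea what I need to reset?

Reset the low-mass gate, which may be called matrix suppression, deflection, ion blanking or low-mass cutoff. Peptide methods use it to keep intense light ions from saturating the detector. It would remove your early peaks while leaving the heavier ones at their usual flight times, just as you see.

Save a copy of the visitor's method, then load your last good one, or switch the gate off. If it only accepts a mass, set it well below your lightest ion, say m/z 10 for sodium, since the edge isn't perfectly sharp. A cutoff of 40 is low for peptide work, so the setting may be stored as a delay or pulse width. Look for a pulse ending about when your signal resumes.

Before firing, turn down the laser energy and detector gain, because sodium from brine can easily saturate the detector at peptide settings. Then run the sodium chloride standard with the gate on and off, raising the laser energy until the clusters appear. Sodium should return at roughly 0.53 times the flight time of the m/z 81 cluster, measured from extraction.

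If it's still missing, check for separate detector gating, which holds the gain down while the early ions arrive. Disable it or move the turn-on a microsecond or more ahead of sodium. Also look at any external delay generator or deflector supply, since reloading a method won't undo changes made by hand. Put its low-voltage monitor or logic output on a spare scope channel. An edge near the cutoff time suggests detector gating, while a deflector switches earlier because it sits upstream. Nudge the suspect delay, and if the cutoff moves, you've found it.

Failing that, restore your usual extraction delay, as a long one can let light ions escape before the pulse, and ask the visitor whether they moved any cables. Once sodium is back, save a read-only brine method.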